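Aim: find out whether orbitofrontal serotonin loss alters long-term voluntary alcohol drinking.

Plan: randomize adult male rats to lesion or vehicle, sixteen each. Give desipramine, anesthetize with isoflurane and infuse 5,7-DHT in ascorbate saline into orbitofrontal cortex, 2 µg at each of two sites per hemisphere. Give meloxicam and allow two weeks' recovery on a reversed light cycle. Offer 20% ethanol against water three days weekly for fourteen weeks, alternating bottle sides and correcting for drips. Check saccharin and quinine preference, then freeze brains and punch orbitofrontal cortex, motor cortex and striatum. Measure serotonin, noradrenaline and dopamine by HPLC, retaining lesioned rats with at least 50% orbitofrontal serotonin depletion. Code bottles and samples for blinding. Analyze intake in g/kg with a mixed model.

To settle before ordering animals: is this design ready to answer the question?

Several familiar hazards of this lesion are already covered. Desipramine protects noradrenergic terminals, ascorbate limits oxidation of the toxin, and measuring three monoamines in three regions addresses selectivity and spread. Saccharin and quinine tests address altered taste, while alternating bottles and correcting for drips protect the intake measurement. Anesthesia and meloxicam are shared by both groups and end well before drinking begins.

The harder question is what the serotonin neurons do during the following months. A cortical infusion destroys local axons but generally spares their cell bodies in the raphe. These neurons are unusually capable of regrowth, and surviving fibers around a small lesion can also sprout into it. Depletion should be deep when ethanol first appears, but tissue is collected more than sixteen weeks after surgery. Substantial reinnervation is plausible over that interval, so the later weeks of drinking, which matter most to the aim, may occur with much of the serotonin restored.

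A single terminal measurement cannot distinguish a failed infusion from a good lesion that recovered. The 50% rule could therefore discard many properly lesioned rats and retain an unrepresentative few with the largest lesions or weakest regrowth. Because alcohol may itself alter serotonin content, the rule could also select partly on the outcome. An absent or fading drinking effect would then be uninterpretable. Lesioning the raphe would last longer but sacrifice regional specificity, while repeat infusions would interrupt drinking with surgery.

The design is not quite ready, because partial recovery is likely, although its extent at this dose is uncertain. First, run a small time course in separate lesion and vehicle rats, measuring orbitofrontal serotonin at roughly two, eight and seventeen weeks, and fix the primary drinking analysis to the period when depletion remains at least 50%. Second, analyze all randomized rats, reporting terminal serotonin without using it for exclusion. If depletion holds throughout, the full fourteen weeks can be interpreted as drinking under sustained serotonin loss.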